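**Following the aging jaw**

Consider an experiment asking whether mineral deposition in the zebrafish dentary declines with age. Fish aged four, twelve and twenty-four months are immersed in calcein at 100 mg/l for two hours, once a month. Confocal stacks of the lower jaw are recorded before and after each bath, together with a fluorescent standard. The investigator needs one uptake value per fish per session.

Remove the epidermis from each stack before projecting or measuring it. View the stack in cross section, find the skin surface, using a reflection channel if available, and draw a boundary below the hollow cones that stand on it. Redraw this boundary for every stack, as skin varies in thickness.

The cones are breeding tubercles, and they should be sought in both sexes. Their keratinized caps consist of dead, leaky cells that admit calcein, so bright labeling does not establish that a structure is bone. A patch that sheds its caps goes dark within a day and becomes stainable again after 7–14 days. An ordinary projection therefore mixes mineral deposition with the current state of the skin, and a prestaining image cannot separate them.

After masking, choose a region of dentary by landmarks, away from overlying cones. Calculate F = (mean bone − mean background) / mean standard, and subtract the value before the bath from the value after it.

This correction is inferred from anatomy. Confirm in terminal cryosections that the retained label lies in bone.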